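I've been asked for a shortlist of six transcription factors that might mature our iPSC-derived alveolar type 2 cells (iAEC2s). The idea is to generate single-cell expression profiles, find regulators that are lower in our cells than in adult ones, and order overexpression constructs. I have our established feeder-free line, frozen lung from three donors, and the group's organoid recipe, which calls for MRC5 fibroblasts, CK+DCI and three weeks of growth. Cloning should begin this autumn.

My shortlist will inherit anything the culture does to the cells. If I use the organoid recipe for everything, MRC5 will lower NKX2-1 and SFTPC in the iAEC2s within a week, and some will become KRT17-positive transitional cells. I could spend months cloning factors to repair a deficit I created.

So only the adult cells get fibroblasts. I'll start them 21 days ahead of capture, then plate iAEC2s alone at 400 cells/µL with seven days to go. That should align confluence without leaving the faster cells to drift. Medium and capture day will be shared.

I also need uncultured type 2 cells from those donors, because culture suppresses the very maturation genes I'm after. I'll compare within cell cycle phases and favor regulators that are low in feeder-free iAEC2s against the uncultured reference. Hits seen only against organoids could reflect feeders or culture age, so I'll flag them.

Little is known about how the fibroblast response varies among lines. I'll check ours by measuring SFTPC and KRT17 after a week with and without MRC5.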